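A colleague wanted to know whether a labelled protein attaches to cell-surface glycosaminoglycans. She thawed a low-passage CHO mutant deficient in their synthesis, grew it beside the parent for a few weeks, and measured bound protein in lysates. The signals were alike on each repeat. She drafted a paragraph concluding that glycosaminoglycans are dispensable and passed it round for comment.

That conclusion may mistake a failed control for a property of the protein. Cells bearing heparan sulfate (HS) can be present in an early mutant stock and become the majority within weeks. If half the culture binds like the parent, half the true difference disappears. Lysates cannot reveal this, and repeats inherit it. Nobody can yet say how common it is, so she should examine her own cells.

She should repeat the assay while staining both lines with 10E4, about an hour after trypsinisation, including viability and secondary-only controls. If flow histograms show positive mutant cells, she should seed 0.5–1 cell per well, confirm single colonies, and screen about twenty. A negative clone and a positive sibling should be frozen early and restained whenever used. Their difference in median binding on ice, after subtracting each unstained median, estimates glycosaminoglycan dependence. Heparin competition, compared with hyaluronan, can add support.

For now, her result is inconclusive. Equal binding above background on verified negative and positive cells would justify the narrower claim of HS independence.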